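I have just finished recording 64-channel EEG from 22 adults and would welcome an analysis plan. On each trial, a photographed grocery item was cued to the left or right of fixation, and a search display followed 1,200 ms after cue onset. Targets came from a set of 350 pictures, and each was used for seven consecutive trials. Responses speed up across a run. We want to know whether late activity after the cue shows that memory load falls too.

Your most important decision is what to call that late activity. Simple shapes give a late positive component (LPC) that declines with repetition. Photographs can give a negative slow wave whose decline makes voltage rise. Scored as an LPC, your data could suggest that groceries get harder to remember, and parietal electrodes alone might miss the effect.

1. Re-reference to the mastoid average and baseline to the 200 ms before the cue. Combine left and right targets for the midline analyses. If you add shape cues later, analyse them separately, because opposite trends can cancel.

2. Before any statistics, average all seven presentations. Draw separate traces for Fz, Cz and Pz and a scalp map for 475–700 ms. Sustained frontocentral negativity points to a slow wave, while centroparietal positivity points to an LPC. Weigh location as well as sign, since sign depends on the reference.

3. Assuming the negativity appears, extract signed mean Cz voltage over 475–700 ms per person and presentation. Do not use positive peaks or rectified area.

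4. Measure the novelty-related N2 at Cz over 200–250 ms and the familiarity-related N400 over 350–450 ms, choosing its sites from the collapsed map. Both are usually most negative at first presentation.

5. Run a repeated-measures ANOVA on presentation with Greenhouse–Geisser correction. Pool late presentations if trials are scarce, but leave the first and second distinct. Subtract presentation 1 from the mean of 2–7. A positive answer means the negativity shrank. If its pattern and map mirror the N400's, it may be lingering familiarity.

6. Compare with behaviour and contralateral delay activity, calculated as contralateral minus ipsilateral at PO7/8 and P7/8 over 300–1000 ms. This should diminish. Leave out 200–300 ms, where the N2pc grows after first presentation, and do not count on the frontal P170 to confirm long-term storage.

The slow-wave account has only modest support, so let that last comparison decide how strongly you claim reduced load.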